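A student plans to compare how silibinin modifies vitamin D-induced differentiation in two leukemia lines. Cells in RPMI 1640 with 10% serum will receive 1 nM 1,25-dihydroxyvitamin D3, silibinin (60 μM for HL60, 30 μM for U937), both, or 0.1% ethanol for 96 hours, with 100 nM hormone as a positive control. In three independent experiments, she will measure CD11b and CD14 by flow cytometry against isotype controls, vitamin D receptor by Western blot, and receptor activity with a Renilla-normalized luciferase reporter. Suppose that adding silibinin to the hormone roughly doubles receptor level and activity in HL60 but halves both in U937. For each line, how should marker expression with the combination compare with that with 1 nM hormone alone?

The hormone drives monocytic differentiation through the vitamin D receptor, which partners with RXR to activate transcription. CD14 is strongly responsive to this pathway, and CD11b rises as the cells mature. A dose of 1 nM normally gives only a partial response, leaving room for movement in either direction, and the 100 nM control shows how much more is possible.

At this submaximal dose, more receptor should mean more hormone-bound complexes and more target gene expression. The reporter confirms that the changes in receptor level carry through to function, and 96 hours is long enough for them to reach the cell surface.

Could silibinin at 30 to 60 μM simply be killing cells? To explain these results, death would have to be extensive and to affect the receptor readouts selectively. Such doses are more likely to slow growth than to kill most of a culture in 10% serum. Cell loss alone is also largely cancelled by Renilla normalization and equal protein loading, while routine scatter gating excludes debris and most dead cells. Moreover, HL60 receives the higher dose and gains both receptor and activity, which is hard to attribute to dying cells. The fall in U937 occurs at half that dose and is measured relative to Renilla made by the same cells. Toxicity is therefore unlikely to alter the prediction.

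The markers should follow receptor activity in direction, though not necessarily by exactly twofold, since the percentage of positive cells has a ceiling and the two markers differ in sensitivity. Compared with 1 nM hormone alone, the combination should give higher CD11b and CD14 in HL60, moving towards the 100 nM control, and lower CD11b and CD14 in U937, moving towards the vehicle control.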